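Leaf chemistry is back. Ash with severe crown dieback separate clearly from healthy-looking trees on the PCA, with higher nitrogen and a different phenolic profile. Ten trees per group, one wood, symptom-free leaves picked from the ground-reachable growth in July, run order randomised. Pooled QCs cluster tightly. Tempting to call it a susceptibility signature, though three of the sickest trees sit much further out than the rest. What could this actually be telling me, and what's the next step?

My best bet is that you're seeing a consequence of dieback. Reachable growth on badly damaged ash is often epicormic regrowth, whose younger, vigorous leaves tend to have more nitrogen and different phenolics. On healthy trees, you probably picked older shade leaves.

Extra light through a thinned crown is the next candidate, since it strongly affects phenolics, followed by a systemic response to infection or wetter, richer ground under the sick trees. Inherent susceptibility remains possible, but this design can't isolate it. Your QCs and randomisation make analytical drift unlikely.

First, colour the PCA by shoot type, canopy openness and location, using photographs or a revisit. Check whether the three distant trees have the most regrowth or basal lesions. Lying further along the same axis suggests a stronger version of the same effect, while a different direction suggests another process. Rerun without them to see whether the separation holds, but keep them in your report.

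Next July, sample matched shoot types at similar leaf age and light exposure, using a pole pruner. Take both ordinary and epicormic shoots wherever a tree has them. If chemistry follows shoot type within trees, regrowth is the likely explanation.

To test susceptibility itself, profile trees before symptoms develop and follow their decline, or compare uninfected grafts of both groups in a common environment.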